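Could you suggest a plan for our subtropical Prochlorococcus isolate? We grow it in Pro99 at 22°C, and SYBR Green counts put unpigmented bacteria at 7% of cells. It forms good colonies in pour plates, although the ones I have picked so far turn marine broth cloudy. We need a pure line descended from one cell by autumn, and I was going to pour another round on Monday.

Cloudy broth probably arises because bacteria swim through soft agar into your colonies, so another round may repeat it. Yet Prochlorococcus often needs their chemical support. Embed 100,000 live Alteromonas/mL in 0.3% agarose medium, overlay a 0.2 µm filter, and immediately spot 10 µL drops at 125 Prochlorococcus cells/mL. Dry them completely so contaminants cannot swim. After four to six weeks, about 1.25 colonies per spot supports single-cell origin. Pick many and screen with broth and SYBR staining. Some strains fail, so have a second helper ready.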